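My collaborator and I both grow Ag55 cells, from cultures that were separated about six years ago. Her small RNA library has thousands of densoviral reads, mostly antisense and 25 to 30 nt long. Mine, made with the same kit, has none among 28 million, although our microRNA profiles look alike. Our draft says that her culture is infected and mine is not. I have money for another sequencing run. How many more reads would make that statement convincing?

Spend the money on RT-PCR of both cultures. Yours could be infected while producing no densoviral small RNAs, and in that case extra depth would only give you more host reads. Such misses are thinly documented, so I cannot give you odds, but her result is a reason to suspect your cells too.

Prepare random-primed cDNA from untreated, DNase-treated and RNase-treated total RNA. Amplify two viral targets plus a ribosomal protein gene, and include a known positive, water, and reactions without reverse transcriptase. DNase-resistant signal that depends on reverse transcription indicates transcripts, whereas RNase-resistant signal indicates DNA.

Before choosing primers, plot her reads by position and strand, keeping 18–23 nt apart from 24–32 nt. Antisense piRNAs confined to one stretch might come from an integrated fragment, so place your targets outside any such stretch and check that they agree.

In the paper, give infection and small RNA response their own columns. Your culture stays undetermined until tested, and a confirmed PCR positive makes it infected regardless of its read count.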